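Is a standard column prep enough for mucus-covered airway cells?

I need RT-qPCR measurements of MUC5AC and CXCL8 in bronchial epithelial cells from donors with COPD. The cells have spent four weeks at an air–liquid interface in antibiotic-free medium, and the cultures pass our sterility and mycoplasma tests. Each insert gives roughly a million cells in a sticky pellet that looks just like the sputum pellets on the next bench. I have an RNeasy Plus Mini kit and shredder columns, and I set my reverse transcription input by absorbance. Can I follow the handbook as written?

Best answer: Yes, the handbook protocol suits these cells.

Real sputum needs more because it carries bacteria. Tough ones probably survive the lysis buffer and escape the gDNA eliminator column, which acts only on released DNA. Their DNA then turns up in the RNA and inflates the absorbance reading. For that material, you would vortex the lysate for 5 minutes with 0.5 and 1.0 mm ceramic beads before the column.

Your cultures pass sterility and mycoplasma tests without antibiotics that could mask growth, so there are no bacterial walls to break. The stickiness comes from mucus, and a shredder helps with viscosity. You can proceed as follows.

1. Pellet the cells and remove as much liquid as possible.
2. Add 350 µL of Buffer RLT Plus, supplemented with reducing agent as the handbook directs, and mix thoroughly.
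3. Spin the lysate through a shredder column for 2 minutes at full speed.
4. Pass it through the gDNA eliminator column and keep the flow-through.
5. Mix in one volume of 70% ethanol and load the RNeasy column.
6. Wash once with RW1 and twice with RPE, make sure the membrane is dry, and elute in 30–50 µL of RNase-free water.
7. Measure the concentration and put equal amounts into reverse transcription.
8. Run your qPCR with validated reference genes, a no-template control and a control without reverse transcriptase.

That last control will reveal any human genomic DNA that your primers can amplify. If you want to assess degradation, an ordinary RNA integrity number is appropriate, because the ribosomal peaks all come from your own cells. Beads would add handling without solving any problem in these samples.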